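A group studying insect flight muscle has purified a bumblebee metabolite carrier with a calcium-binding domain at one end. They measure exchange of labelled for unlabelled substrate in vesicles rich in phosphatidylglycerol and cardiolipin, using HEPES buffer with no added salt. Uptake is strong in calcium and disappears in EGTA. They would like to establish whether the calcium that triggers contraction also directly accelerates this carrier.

Start with what produces the signal. Label is counted only if the protein moves it and the vesicle retains it. Uptake per mole of carrier can therefore be pictured as P × M, where P is protein activity and M is membrane competence.

Calcium can affect P through the sensor, but it also affects M by countering negative headgroup charges. In salt-free EGTA, M may approach zero. A rise in the product therefore cannot establish a rise in P. The experiment must hold M steady with another divalent cation, and magnesium suits this because EGTA binds it weakly.

1. Establish a calcium-free start. Treat buffers with 3 g/L Chelex before adding magnesium, and check residual calcium by ICP-MS if available. Incubate the protein with 50 mM EGTA plus 50 mM EDTA for 30 minutes. Desalt into 5 mM EGTA alone, since EDTA binds magnesium tightly.

2. Support M from the beginning. Form vesicles in 5 mM EGTA and about 3 mM ultrapure MgCl₂. Include magnesium during gel filtration and washing.

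3. Set the baseline at 20 mM HEPES, pH 7.4, 5 mM EGTA and about 1.5 mM free magnesium. Mass balance for one metal gives

   total = free + total EGTA × free/(Kd + free).

   Use the apparent Kd at your temperature, pH and ionic strength.

4. Change only P. Calcium binds so tightly that 6 mM total fills the EGTA and leaves about 1 mM free. Almost all magnesium is then unbound, so use about 1.5 mM total. Correct the pH.

5. Verify that M is steady. The transport domain alone should run equally well in both buffers. If it fails without calcium, increase magnesium until uptake plateaus, and match that level in both.

6. Test a folded mutant with its calcium-coordinating residues changed to alanine. Full activity argues against magnesium or trace calcium activating through that site.

7. Compare initial rates per mole incorporated. Infer regulation only if the wild type responds and neither control does.

This reasoning rests on self-exchange by one carrier, with membrane damage inferred, so check leakage if the mechanism matters. Electrogenic exchange also needs a controlled membrane potential, and magnesium is not inert if it forms part of the substrate.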